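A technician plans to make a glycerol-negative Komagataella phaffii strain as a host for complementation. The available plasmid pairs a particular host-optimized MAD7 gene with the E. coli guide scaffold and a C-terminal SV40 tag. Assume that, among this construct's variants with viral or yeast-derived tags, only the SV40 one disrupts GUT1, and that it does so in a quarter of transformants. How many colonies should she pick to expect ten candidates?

Every transformant is one opportunity for cutting and faulty repair. If a fraction f lose GUT1 function, then N picked colonies contain, on average, N × f that grow poorly on glycerol. To expect k candidates, she needs N = k / f.

Before using that formula, it is sensible to ask whether f is needlessly low. For human-codon or E. coli-codon MAD7, an SV40 nuclear localization signal forfeits most GUT1 disruption, and substituting the Set7 signal recovers it. That ranking depends on the coding sequence. A host-optimized gene can edit with SV40 while giving few transformants and no disruption with Set7.

Her plasmid carries a host-optimized gene that, with this scaffold, edits only with SV40. Exchanging the signal would mean giving up the version that works, so its existing rate is the right input.

With k = 10 and f = 0.25, N is 40. She should transform the plasmid unchanged, screen 40 colonies on glycerol and keep a poor grower whose sequence confirms a frameshift.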